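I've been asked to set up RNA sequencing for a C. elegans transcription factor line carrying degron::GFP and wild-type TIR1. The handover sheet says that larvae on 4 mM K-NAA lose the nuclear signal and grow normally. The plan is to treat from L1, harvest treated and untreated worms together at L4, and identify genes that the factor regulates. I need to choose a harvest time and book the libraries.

This design assumes that larvae develop without the factor, and only one auxin supports that. IAA could arrest the same strain, in which case I'd be profiling a treatment that misses its essential role. The vanished signal cannot tell me which auxin acts more strongly.

Before booking, I'll compare 4 mM IAA with matched ethanol, and separately 4 mM K-NAA with plain medium, including the TIR1-only parent everywhere. I'll stage at least 100 synchronized animals per condition daily for four days. If either auxin reproducibly arrests only the tagged line, I'll use it and harvest before the stages diverge.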